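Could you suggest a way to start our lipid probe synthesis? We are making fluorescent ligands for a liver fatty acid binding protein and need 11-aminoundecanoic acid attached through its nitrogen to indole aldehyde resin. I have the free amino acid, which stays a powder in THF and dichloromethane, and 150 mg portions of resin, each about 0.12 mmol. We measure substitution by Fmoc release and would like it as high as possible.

Use reductive amination in 3:2 acetic acid/methanol, with plenty of 3 Å molecular sieves to remove water. Trimethyl orthoformate looks the natural partner for an acidic solvent, but expect only about a third of the loading with it. That figure has limited support, so run a portion each way if you want to confirm it.

Dissolve 20 equivalents of amino acid completely in 7.5 mL of glacial acetic acid. This excess lets the reaction proceed despite protonation. Add the solution to one resin portion and 5 g of sieve beads in 5 mL of anhydrous methanol, and shake horizontally for 18 hours at 37 °C.

Decant the resin away from the sieves before reducing, reusing the supernatant to rinse out trapped resin. Add 30 equivalents of sodium cyanoborohydride in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Vent in a hood, since hydrogen and HCN can escape, and collect liquids as cyanide waste.

Wash away all sieve dust with methanol, dry, and protect with Fmoc-OSu before your assay.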